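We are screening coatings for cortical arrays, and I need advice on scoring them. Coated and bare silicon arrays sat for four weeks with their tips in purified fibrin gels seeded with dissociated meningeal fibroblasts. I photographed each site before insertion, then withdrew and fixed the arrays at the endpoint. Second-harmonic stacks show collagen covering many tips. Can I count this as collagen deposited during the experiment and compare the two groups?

Your arrays went into fibrin containing dissociated cells, so there was no existing collagenous membrane to pick up. On arrays withdrawn from brain, native pia can cover the tips and mimic scar, which calls for matching its vessels to a pre-insertion photograph. Your gels contained no pia, and the fibrillar collagen was made in culture.

Go ahead with ordinary scoring. Keep imaging settings and thresholds constant, and measure the collagen-covered fraction of each tip while blinded to coating. Average within each array, then compare retained collagen between groups, using independent gels as replicates.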